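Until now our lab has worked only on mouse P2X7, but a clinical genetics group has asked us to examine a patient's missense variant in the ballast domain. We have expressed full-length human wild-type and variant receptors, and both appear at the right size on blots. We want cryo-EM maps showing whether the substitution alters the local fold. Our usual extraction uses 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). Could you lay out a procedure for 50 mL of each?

The change that matters most is raising CHS to about 17 mM at extraction for both proteins. The human receptor needs more sterol than the mouse one. Your usual mixture could leave the extracellular and transmembrane domains looking normal while erasing density for the very region you care about, a loss easily mistaken for an effect of the variant.

1. For each sample, weigh 1.02 g DDM and 517 mg CHS Tris salt. Make a concentrated stock, allowing time to sonicate it into solution. This is about 2:1 by weight, so a standard premix will not substitute.
2. Homogenize the membranes in 50 mM Tris (pH 8.0), 150 mM NaCl and 15% glycerol.
3. Add the stock and bring the volume to 50 mL, giving 40 mM DDM and 17 mM CHS.
4. Stir for 90 minutes at 4 °C, then centrifuge at 186,000 × g for one hour at the same temperature. These are conventional settings.
5. Affinity-purify the supernatant using Tris-buffered saline plus 5% glycerol, 1 mM DDM and 0.2 mM CHS.
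6. Gel-filter into 20 mM HEPES (pH 7.0), 100 mM NaCl and 0.5 mM DDM, and prepare grids.
7. Classify an early dataset from each sample in 3D. Find classes that agree elsewhere but differ in having cytoplasmic density, and record the proportion of particles that are complete.
8. If that proportion is low, run a gel. If the chain is intact, reconsider the CHS supply before concluding that the domain is mobile.

Support for 17 mM is qualitative, and nobody has established the minimum or the best value. Make sure your wild type gives a complete map before interpreting anything missing from the variant.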